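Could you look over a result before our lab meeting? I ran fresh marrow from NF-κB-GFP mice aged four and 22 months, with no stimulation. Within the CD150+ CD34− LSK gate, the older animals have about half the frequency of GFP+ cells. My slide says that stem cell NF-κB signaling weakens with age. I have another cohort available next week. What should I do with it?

Hold that conclusion, because signaling could be rising. Faint activity may escape the reporter, and strongly activated old cells may differentiate out of your gate, although neither explanation is proven. Use the next cohort to measure phospho-p65 (Ser536) in fresh LSK cells, plus Il6 mRNA and surface IL-6R and TLR4 in stem cells. Keep your headline only if these fall too. Before interpreting GFP, confirm that both ages induce it after eight hours with LPS plus Pam3CSK4, and test whether GFP+ stem cells replate worse than GFP− cells, especially in old mice.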